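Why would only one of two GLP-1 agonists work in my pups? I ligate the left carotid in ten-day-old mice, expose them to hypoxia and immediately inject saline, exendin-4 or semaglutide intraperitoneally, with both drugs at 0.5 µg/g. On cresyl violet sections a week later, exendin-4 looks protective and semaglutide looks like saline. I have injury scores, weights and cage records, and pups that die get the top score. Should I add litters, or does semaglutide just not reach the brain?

Check blood glucose first. In injured pups, that semaglutide dose can cause hypoglycaemia within half an hour, lasting a day or more and sometimes killing them, while exendin-4 leaves glucose normal. Low glucose worsens brain injury, so it could cancel real protection. Extra litters would carry the same bias.

Sample all three groups before dosing and at 30 minutes, 2 hours and 24 hours. Use injured pups, because healthy ones may cope better. Also count deaths by group and report survivors' scores separately.

If glucose falls, give 2 mg/g orally and remeasure to see whether more is needed. Titrate single semaglutide injections across roughly 0.1–0.5 µg/g. Then run saline, your original dose and a lower one, say 0.25 µg/g, each with and without glucose. If the original dose plus glucose beats saline plus glucose, that supports masking. You need this comparison because the evidence is thin and the cause unproven. Take temperatures after return to the dam, since cooling can flatter a drug.

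Before blaming penetration, assay brain cAMP at 30 minutes as an indirect sign of engagement.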